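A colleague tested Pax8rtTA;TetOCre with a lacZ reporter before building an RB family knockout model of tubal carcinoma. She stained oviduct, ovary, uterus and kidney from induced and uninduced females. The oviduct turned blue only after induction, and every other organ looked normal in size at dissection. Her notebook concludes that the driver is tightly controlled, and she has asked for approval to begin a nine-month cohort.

Her conclusion holds for the oviduct, but approval should wait for the thymus. She sampled around the promoter's expected pattern, whereas the Cre transgene can also act in thymic epithelium without doxycycline. Removing RB family function there frees E2F, raises Foxn1 and drives proliferation. The resulting chest mass can be fatal in a couple of months, well before widespread metastasis. Normal organ sizes say little, since lacZ supplies no growth stimulus.

She should repeat the collection with roughly six age-matched females per arm, giving one arm 2 mg/mL doxycycline in water for two weeks and the other none. She should co-stain thymus sections for beta-galactosidase and keratin, then divide double-positive cells by all keratin-positive cells. The untreated sections matter most, particularly as this leak has little independent confirmation.

If they are positive, she should observe a few true knockouts under both conditions, monitoring respiration and comparing thymic weights and sections with those of Cre-negative littermates. Enlargement would restrict this model to early lesions. For nine months of follow-up, she could validate an Ovgp1-based driver.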